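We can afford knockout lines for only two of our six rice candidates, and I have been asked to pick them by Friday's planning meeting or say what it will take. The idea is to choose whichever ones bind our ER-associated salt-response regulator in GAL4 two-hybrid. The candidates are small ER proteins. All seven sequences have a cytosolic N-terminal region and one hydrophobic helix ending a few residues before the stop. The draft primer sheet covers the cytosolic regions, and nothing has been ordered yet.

A lone helix just before the stop makes these tail-anchored proteins, and the draft primers remove it from every one. That region may form the interface or position the partners, so I could reject the best candidate on a false negative. Anchored fusions can work in this assay, although nobody knows how they reach the reporters.

I'll ask for time to clone all seven full length, with native stops and N-terminal GAL4 domains, as baits and preys. One extra reverse primer each gives me versions ending before the helix. Every regulator-candidate pair gets tested intact, with either member truncated, and with both truncated, in both orientations, under histidine and adenine selection. Empty vectors and an unrelated ER tail-anchored protein will expose autoactivation and stickiness.

I'll shortlist selective positives even if truncation abolishes their signal, checking that the truncations are expressed. Co-localization and reciprocal co-immunoprecipitation in rice, with N-terminal tags, come before any knockouts. There is no established success rate here, so candidates that never grow stay unresolved, pending split-ubiquitin.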